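Something that matters only under strain will look unimportant in an easy test. Two things in today's reading make the point.

Grey mould mutants that are poor at neutralising reactive oxygen infect detached tomato leaves almost normally, yet struggle on attached bean leaves. Possibly the tomato puts up a weaker oxidative defence. Judged on tomato alone, useful genes seem dispensable.

Related strains of the dairy bacterium Lactococcus can look alike in plain buffer at 30 °C, where neither digests itself much. At 37 °C, one breaks down faster. As with the mould, "no difference" describes only the condition tested. Now for my own job.

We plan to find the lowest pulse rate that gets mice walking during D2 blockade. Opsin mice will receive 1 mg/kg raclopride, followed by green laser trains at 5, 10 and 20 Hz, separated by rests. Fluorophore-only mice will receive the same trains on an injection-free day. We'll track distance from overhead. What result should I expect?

Our controls sit only the easy test. The undrugged mouse is my tomato leaf or cool buffer, raclopride is the harder condition, and the response to light itself is what might stay hidden. I expect flat controls and quite possibly a rise in the opsin mice, even if the drug fully blocks the circuit's effect. I could end up reporting a threshold for reacting to the laser.

The reading can't give me that direction. It is a particular observation, so far from one setup, that raclopride can make opsin-free mice move more during light that otherwise leaves them unaffected. Arousal by the flashes is only a guess.

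I'll therefore run both groups under drug and vehicle at every pulse rate, matching power and prior exposure. My measure will be light-on minus baseline distance per minute. A rate will count as effective under blockade only where drugged opsin mice reliably gain more than drugged controls.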